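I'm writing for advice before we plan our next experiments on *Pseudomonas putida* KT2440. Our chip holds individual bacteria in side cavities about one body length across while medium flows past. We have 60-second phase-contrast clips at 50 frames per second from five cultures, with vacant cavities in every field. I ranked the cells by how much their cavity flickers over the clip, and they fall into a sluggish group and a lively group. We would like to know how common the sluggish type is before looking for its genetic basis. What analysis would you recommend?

What catches my eye is that your cavities are only one body length across. With so little room, a motile bacterium can go back and forth between strong motion and extended sluggish periods. A score for the entire clip then depends on when you happened to film, and your sluggish group may include perfectly good swimmers. I would settle that before doing any genetics.

Start by extracting each cavity's mean intensity in every frame. Move a five-second window along the series, dividing its standard deviation by that of a vacant cavity to obtain M(t). Collect the same measurement for dead and nonmotile bacteria at your usual flow, but keep sample cells that resemble them in the analysis.

Next, histogram the windowed values, letting each bacterium count equally. Given two humps, fit a pair of Gaussians and draw the dividing line where their weighted curves meet. Given only one, describe a continuum.

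Then look at the individual M(t) plots. Any bacterium that spends time at both levels cannot belong to a fixed sluggish type. Measure how long its low periods last, and calculate q = low windows/all windows for every cell. I would begin by calling cells above 0.9 persistently slow, those below 0.1 persistently fast, and the others switchers. Those boundaries have not been validated, so try alternatives, along with other window lengths.

The number you want is persistently slow cells divided by all cells. Present it with the other two fractions, the clip duration, and the count that look nonmotile. Average q belongs on its own line, since it measures time spent sluggish. For error bars, resample cultures and bacteria, never the overlapping windows.

I can't predict how far the estimate will drop, so compare it with your original grouping. Also recompute it from the first 15, 30 and 45 seconds. If it is still shrinking at 60, you have only a ceiling and need longer clips. Before attributing slow free swimming to these cultures, track cells outside the cavities.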